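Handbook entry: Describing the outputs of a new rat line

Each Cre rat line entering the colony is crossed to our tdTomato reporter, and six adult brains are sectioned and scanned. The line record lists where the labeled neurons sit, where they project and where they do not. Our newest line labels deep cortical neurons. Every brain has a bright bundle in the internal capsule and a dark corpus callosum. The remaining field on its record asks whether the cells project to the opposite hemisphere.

These images arise when reporter protein made in the cell body spreads along the axon. Axons packed together add their signals, so modest labeling can produce a brilliant bundle while thin or scattered fibers remain invisible. The bright capsule therefore does not show that callosal axons would have been detected. The cross also labels both hemispheres, hiding incoming branches among local ones. All six brains share these limitations.

1. Inject a strongly expressing Cre-dependent AAV into one hemisphere, in a different color from the reporter. This brightens individual axons and leaves the opposite side free of local viral label. A starting point in mice is 200 nL of membrane-bound AAV2-CAG-Flex-ArchT-GFP with three to four weeks of expression. Pilot the volume in rats.
2. Include large injections and record each result beside its injection size, because a small injection can miss the cells that cross.
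3. Sample several cortical areas, because a projection may be clear from one and inconsistent from another.
4. Image serial sections through the opposite cortex as well as the callosum, beginning at the mirror image of the injection. Branches may be visible even when you cannot find their crossing.
5. Confirm that green cell bodies are also red and confined to the intended layer and side. Otherwise, the axons could belong to other neurons.
6. If nothing appears, list the areas and injection sizes tested. Support any claim of absence independently, for example by reconstructing single axons filled with biotinylated dextran amine.

Until then, enter "No callosal axons detected with the reporter; a contralateral projection is not excluded." Do not describe the projection as minor.

The evidence for such misses comes from one mouse line, and their frequency in rats is unknown. Comparing the two colors will check this line. The cross remains useful for cell bodies and dense tracts.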